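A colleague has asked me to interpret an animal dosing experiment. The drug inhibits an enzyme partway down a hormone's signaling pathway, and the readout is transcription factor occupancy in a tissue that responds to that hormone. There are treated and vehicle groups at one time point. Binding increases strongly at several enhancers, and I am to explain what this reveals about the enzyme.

An intact animal still has the gland that makes the hormone. If dosing raised secretion, I could mistake a hormone-sized response for the enzyme's local role. Evidence for such rises is mixed, so I will check here by requesting activating and suppressing hormone levels across the first day, including early times and harvest. I also want a structurally unrelated inhibitor that demonstrably engages the enzyme without raising the hormone. Shared effects are probably on-target. Effects limited to injected hormone and a hormone-raising drug are probably indirect, which receptor blockade can test.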